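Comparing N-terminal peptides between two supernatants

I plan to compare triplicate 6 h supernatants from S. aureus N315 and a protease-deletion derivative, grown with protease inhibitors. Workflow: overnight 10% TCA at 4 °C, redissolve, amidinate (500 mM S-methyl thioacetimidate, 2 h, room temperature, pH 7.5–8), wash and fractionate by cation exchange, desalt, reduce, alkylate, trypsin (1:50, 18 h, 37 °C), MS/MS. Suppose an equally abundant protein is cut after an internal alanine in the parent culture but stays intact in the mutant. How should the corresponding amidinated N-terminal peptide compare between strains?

Cleavage after the alanine exposes a new α-amino group, which amidination marks with about 41 Da. In the intact protein, that nitrogen remains in a peptide bond and cannot react.

The main concern is whether processing could create the same labelled end in the mutant. Trypsin generates many new amines, but only after washing, cation exchange and desalting have removed the reagent, so these remain unlabelled. Amidinated lysines on internal peptides are distinguishable from N-terminal labels by MS/MS. A false signal would require substantial cleavage at this particular alanine before or during labelling. Cold TCA and two hours at mildly alkaline pH cause very little backbone hydrolysis, while inhibitors and acid denaturation make appreciable residual proteolysis unlikely.

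The amidinated peptide beginning at the residue immediately after the alanine should therefore be present in the parent and absent, or near background, in the mutant. Because trypsin does not cut at amidinated lysines, it will normally extend to the next cleavable arginine, and it must be of a detectable length. The mutant should instead yield a peptide spanning the uncut site, while the protein's original N-terminal peptide should be similar in both strains if that fragment is stable and recovered.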